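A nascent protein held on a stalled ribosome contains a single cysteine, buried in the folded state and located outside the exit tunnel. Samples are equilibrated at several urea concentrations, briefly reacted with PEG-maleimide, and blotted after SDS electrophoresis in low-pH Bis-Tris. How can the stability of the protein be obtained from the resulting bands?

Unfolding exposes the cysteine, so folding determines how signal divides between labelled and unlabelled species. For two states, the unfolded fraction is K/(1 + K), where K = exp[m([urea] − C)/RT], C is the midpoint and m is the denaturant dependence. Adding baseline a and amplitude b gives f = labelled/(labelled + unlabelled) = a + bK/(1 + K).

Band height has other causes. Each migrating molecule includes a tRNA, and peptidyl-tRNA can run faster after intermediate urea exposure despite SDS. A stationary box therefore records true intensity multiplied by a capture fraction that varies with urea, which can distort f.

The mechanism is unsettled and the evidence covers one protein, but tRNA dependence supplies a test. Run a reagent-free series beside aliquots digested with RNase A after incubation. If digestion levels the bands, the displacement reflects neither cleavage nor unfolding. Then follow each resolved band with its own box, within the linear range.

Finally, fit below about 3 M, since ribosomes dissociate, assuming the isolated domain's m. The unfolding free energy is mC.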